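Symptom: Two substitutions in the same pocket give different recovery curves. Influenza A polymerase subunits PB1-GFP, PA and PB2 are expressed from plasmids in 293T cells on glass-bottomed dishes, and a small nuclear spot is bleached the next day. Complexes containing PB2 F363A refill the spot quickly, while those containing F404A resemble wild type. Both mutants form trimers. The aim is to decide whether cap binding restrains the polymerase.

Likely cause: F363A also loses most of its RNA polymerase II (Pol II) association, which may partly explain its roughly fourfold faster movement. F404A keeps that contact. Assembly checks miss this difference.

Remedy: Purify complexes through tagged PB1, blot for endogenous serine-5-phosphorylated Pol II, and compare Pol II per recovered complex with wild type across replicates. Choose a mutant that preserves it. Because labs disagree about whether F404A is defective, directly confirm lost cap binding and test cap-dependent transcription. Normal mobility argues against a major role for cap binding only if both are lost.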